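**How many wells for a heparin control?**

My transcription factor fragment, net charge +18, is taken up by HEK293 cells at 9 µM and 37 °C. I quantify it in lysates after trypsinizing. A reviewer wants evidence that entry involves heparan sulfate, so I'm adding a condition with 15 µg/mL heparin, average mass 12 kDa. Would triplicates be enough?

**Best answer**

Choose replicates after a dose series, because that condition might increase your signal.

You have 15/12 = 1.25 µM chains, or about seven proteins per chain. Each chain accommodates only around three, from its 55 charges divided by your 18. With surplus protein, long heparin can build aggregates and lift uptake severalfold, apparently by endocytosis. Trypsinizing won't remove that signal. Low doses can also suppress uptake, and experience varies between labs, so you have to measure the direction.

Try 0, 4, 15, 36, 110 and 220 µg/mL. Sites match protein near 36. Use three times that or more as your starting point for competition, although this is only a rough rule from limited evidence.

Leave mixtures unspun, and compare zero, low and high heparin by dynamic light scattering. If a rise comes from aggregates, it should track the particles, disappear with a 20-residue heparin fragment, and switch to inhibition at 4 °C against a 4 °C control.

A rise wouldn't sink your hypothesis. Heparinase treatment or deficient cells would answer the reviewer directly.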